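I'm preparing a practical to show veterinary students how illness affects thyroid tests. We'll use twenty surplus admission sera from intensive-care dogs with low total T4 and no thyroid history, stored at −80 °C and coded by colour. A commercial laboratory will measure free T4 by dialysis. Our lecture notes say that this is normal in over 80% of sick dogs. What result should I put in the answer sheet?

Your tubes are picked from one tail of a distribution, whereas the lecture describes all of it. Abnormal results on a linked test collect in that tail, so something uncommon overall can be common there.

In this case, low free T4 is concentrated among dogs with low total T4. Suppose that 40% of sick dogs have low total T4. If 18% of all sick dogs have low free T4, only about 55% of your sort of sample will be normal. If just 2% do, about 95% will. Both fit the lecture notes. Promise sixteen or more normal tubes, and the class may decide that the assay failed or that the unit is full of hypothyroid dogs.

Without local information, write that 41% to 97% of sick euthyroid dogs with low total T4 may test normal. That is roughly eight to nineteen of your twenty, before allowing for chance. Add that some laboratories find high proportions and others low ones, and that the difference remains unexplained. To narrow it down, ask your provider for its results in severely ill euthyroid dogs with low total T4, or send a pilot batch before term. Keep that provider and kit for the class, and thaw each serum once. Beside any low free T4, the correct answer should read: "Hypothyroidism not established. Retest after recovery, two to four weeks after discharge."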